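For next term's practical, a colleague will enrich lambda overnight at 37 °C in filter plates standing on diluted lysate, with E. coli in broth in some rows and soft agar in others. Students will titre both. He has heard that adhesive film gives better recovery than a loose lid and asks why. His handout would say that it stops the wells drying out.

Recovery here depends on the cover: soft agar yields lambda under film and none under a loose lid, while broth yields it under both, with higher titres under film.

The cause is unsettled. Lidded wells can shrink even without bacteria, so film may help by limiting evaporation or drainage into the reservoir. Alternatively, it may restrict gas exchange and change host growth and phage production, with shrinkage merely a side effect.

Present both as possibilities in the handout. Have students seal their wells and repeat any lidded negative under film.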